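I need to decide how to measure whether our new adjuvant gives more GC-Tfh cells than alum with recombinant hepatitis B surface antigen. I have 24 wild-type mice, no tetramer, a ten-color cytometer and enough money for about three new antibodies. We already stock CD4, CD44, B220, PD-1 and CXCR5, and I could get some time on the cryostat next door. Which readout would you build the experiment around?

I'd build it around the absolute number of GC-Tfh per draining node by flow. Buy Bcl6, Foxp3 and GL7, and gate live B220-negative CD4+ CD44hi cells that are CXCR5hi PD-1hi Bcl6hi and Foxp3-negative. Foxp3 removes Tfr cells, while GL7 with Bcl6 gives you GC B cells in the same tube. You'll also need a fixable viability dye, transcription factor buffer and counting beads or a reliable cell count.

CXCR5hi PD-1hi cells can appear before GCs with only intermediate Bcl6, so call them GC-Tfh only when GC B cells are present and their Bcl6 MFI clearly exceeds that of PD-1+ CXCR5-intermediate cells. This pattern may not hold in every model, so check both gates with each adjuvant.

Use four mice to titrate the panel and provide unimmunized controls, then five per adjuvant at each of days eight and fourteen, since the kinetics may differ. If you expect less than a twofold effect, put ten per adjuvant at day ten instead, or later if GCs form slowly. Keep the antigen dose, around 1 to 2 µg, and injection site identical, and check that your stock isn't already adsorbed to alum.

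Report frequency too, because an adjuvant can simply enlarge the node. Stain CXCR5 before fixation, and save serum for anti-HBs titers.

This won't establish antigen specificity. If that is essential, restimulate overnight with HBsAg peptides and measure OX40 and CD25 against unstimulated wells, though that takes two of your purchases and some optimization. Sections are better for proving that the cells sit inside GCs but harder to quantify, so inject both sides and freeze one node in OCT for later.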